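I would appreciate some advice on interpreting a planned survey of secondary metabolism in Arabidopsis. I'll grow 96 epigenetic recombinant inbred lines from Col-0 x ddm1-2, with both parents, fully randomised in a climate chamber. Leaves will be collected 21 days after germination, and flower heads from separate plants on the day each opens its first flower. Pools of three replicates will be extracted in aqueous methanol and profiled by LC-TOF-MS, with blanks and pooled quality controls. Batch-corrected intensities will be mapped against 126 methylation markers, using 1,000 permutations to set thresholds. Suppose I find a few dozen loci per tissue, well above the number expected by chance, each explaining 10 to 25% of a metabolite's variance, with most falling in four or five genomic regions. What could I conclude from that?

Let's draw the chain from a methylation marker to a metabolite and see what else could connect them. One route runs through development, since these lines differ in flowering time. However, we collect flowers at a matched stage and leaves at a matched age, when they should be largely vegetative. Some differences remain, so let's size them roughly. If a region explained 20% of flowering variance, flowering would have to explain half of a metabolite's variance to produce even our smallest effect. That is possible for an occasional compound, but unlikely across dozens with this sampling. We will have flowering dates anyway, and can check them as a covariate.

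A second route runs through DNA sequence. The parents are nearly isogenic, but ddm1 mobilises transposons. Insertions private to single lines will hardly generate shared loci, whereas those inherited from the ddm1 parent can travel with a marker. These are few compared with the heritable methylation differences, so methylation is the likelier cause overall, although any particular region needs checking.

Then we ask how many separate findings we have. One compound can give several ions, and compounds in a pathway vary together. A few dozen associations could therefore come from only four or five causal changes. The clustering is informative, but it doesn't establish master regulators, especially as the intervals can be broad.

We can conclude that heritable variation linked to a handful of differentially methylated regions has moderate effects on secondary metabolism in both tissues, probably with each region affecting several compounds. These are credible epigenetic quantitative trait loci, although 10 to 25% will be somewhat optimistic for effects detected in 96 lines. To establish that a particular methylation change is causal, we would next group redundant ions, check the intervals for shared insertions, and test candidate genes through expression and targeted methylation changes.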